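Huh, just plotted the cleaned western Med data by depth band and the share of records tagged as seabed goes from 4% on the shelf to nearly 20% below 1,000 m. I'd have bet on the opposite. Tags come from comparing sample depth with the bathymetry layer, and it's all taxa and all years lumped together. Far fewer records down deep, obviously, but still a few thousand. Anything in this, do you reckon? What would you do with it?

Possibly, but my first bet is that it reflects how the sea gets sampled. The shelf attracts huge numbers of plankton hauls, surface sightings and monitoring records, which dilute the seabed share, while deep records come disproportionately from trawl, core and ROV surveys. A few thousand records could easily be a handful of cruises.

I'd first split the deep seabed records by dataset, then replot with the biggest contributors left out in turn. Count unique sampling events too, since one trawl can yield dozens of rows. Check what defines your bands as well: if it's sample depth, surface records over deep water all land in the shallow band, so use bottom depth instead.

If your cleaning dropped records deeper than the bathymetry, that could also explain the 4%. Bottom samples sit right at that cutoff, and losses can be heavy on the shelf. This varies between datasets, so count the rejects by band and replot with them restored as seabed.

Then test the tags. A percentage tolerance gets more generous with depth, while coarse bathymetry near steep coasts can mislabel real shelf bottom samples. Try fixed tolerances of 10, 25 and 50 m, and see how clearly benthic taxa get tagged in each band. Look for depths that exactly match the bathymetry, which may have been filled in from it.

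If the rise survives all that, plot absolute seabed and midwater event counts per unit area. You may be looking at a shortage of deep midwater sampling, which is a recognised gap and worth showing for your region.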